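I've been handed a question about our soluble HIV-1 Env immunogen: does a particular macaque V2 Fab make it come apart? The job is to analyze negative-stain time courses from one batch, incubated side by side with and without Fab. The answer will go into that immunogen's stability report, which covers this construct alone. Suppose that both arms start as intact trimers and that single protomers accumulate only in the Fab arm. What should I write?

Fab-bound protomers can reach a grid in two ways. The Fab can pick up protomers that would have been there anyway, or its presence can drive trimers to dissociate. A single image of the mixture can't separate these, but matched time courses can.

The usual trouble comes when someone turns protomer complexes with one Env into a claim that the antibody destroys trimers generally, or gives up on a structure. Some V2 Fabs that look like that bind stabilized CH505.N156Q SOSIP intact, and I would image that trimer before making either call. My report, though, concerns this immunogen alone, and it has a Fab-free comparison. An intact complex with a different Env would not change the answer, so the ordinary analysis is right.

1. I'll confirm from the records that both arms share the same Env concentration, buffer, temperature, incubation times and grid preparation.

2. I'll check the starting images for intact trimers, which sets the baseline.

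3. I'll pick particles from several areas of each grid with the same settings, making sure that small particles are retained.

4. I'll classify them as trimers or protomers, with or without Fab, and exclude free Fab.

5. At each time, I'll calculate the share of Env present as protomers as P/(P + 3T), where P is the protomer count and T is the trimer count. I'll treat it as a comparative measure, since the two species may stick to the grid differently.

6. I'll plot both arms against time and compare their difference with the spread between replicate incubations.

If protomers rise and trimers fall only with Fab, as supposed, I'll write that this Fab dissociates this immunogen under the conditions tested, and submit the report without ordering another construct.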